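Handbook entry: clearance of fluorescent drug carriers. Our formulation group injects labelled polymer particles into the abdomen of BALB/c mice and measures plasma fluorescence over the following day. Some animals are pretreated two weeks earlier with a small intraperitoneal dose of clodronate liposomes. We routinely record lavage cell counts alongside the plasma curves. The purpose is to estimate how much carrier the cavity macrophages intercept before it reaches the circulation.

Pretreatment also changes the liver, which clears particles itself. Liposomes travel through lymph into blood, so even small doses kill Kupffer cells.

1. Dilute 12.5 µl of 5 mg/ml stock to 250 µl with PBS for each mouse. This 0.0625 mg dose can empty the cavity of resident macrophages with little inflammation.
2. Collect liver, omentum and lavage from treated and control animals after 24 hours, at particle injection and at the final bleed. The first collection matters most, because refilling later conceals the loss.
3. Count F4/80-high, CD11b-intermediate liver cells before examining TIM4. Newcomers initially lack it, so restored totals with a smaller positive share indicate turnover.
4. Separate omental macrophages by CD102, since most TIM4-positive cells normally belong to the CD102-positive subset.
5. Before crediting clearance to the cavity, test for rescue with 100,000–200,000 purified congenic cavity macrophages given on day eight. Locate the donors, because some enter the omentum.

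The supporting evidence is limited and comes from C57BL/6 mice, so use step 2 to check your strain and liposomes. Do not assume that replacement Kupffer cells handle particles normally.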